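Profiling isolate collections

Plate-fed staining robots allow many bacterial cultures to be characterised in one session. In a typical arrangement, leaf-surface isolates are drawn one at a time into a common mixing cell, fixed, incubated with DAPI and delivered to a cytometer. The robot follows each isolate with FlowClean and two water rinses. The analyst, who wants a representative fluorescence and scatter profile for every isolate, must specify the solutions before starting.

Specify FlowClean diluted a hundredfold in ultrapure water, applied to all shared fluidics. At 10% or full strength, it can deform the next isolate's DAPI profile despite double rinsing, probably because traces remain during incubation. Full strength is also barely more effective than water at dislodging cells. The 1% wash still leaves carryover of approximately 1–4%, making a 0.1% acceptance limit unrealistic. Since this guidance rests on one instrument and few species, verify it locally with processed water blanks and manually prepared profiles.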